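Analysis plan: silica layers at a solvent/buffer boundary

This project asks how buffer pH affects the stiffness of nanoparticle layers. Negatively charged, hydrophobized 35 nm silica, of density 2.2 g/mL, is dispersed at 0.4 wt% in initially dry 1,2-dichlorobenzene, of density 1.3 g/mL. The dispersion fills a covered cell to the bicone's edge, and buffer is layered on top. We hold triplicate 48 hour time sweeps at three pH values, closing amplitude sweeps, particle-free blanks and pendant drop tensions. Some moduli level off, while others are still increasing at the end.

We will analyze the complete time sweeps as ordinary interfacial layer measurements, without a cutoff for sedimentation.

Settling inflates a modulus when dense particles start above the interface, as in octanol over buffer. Water entering that oil can destabilize them, and the bicone then senses the aggregates that land on the boundary. In our cell the oil is the lower phase, and the silica is denser than the oil. Any aggregates travel toward the floor, away from the measuring plane. A settling series at different water contents is therefore unnecessary for interpreting the rise.

The analysis will proceed in six steps.

1. We will convert torque and phase angle to interfacial storage and loss moduli, applying the standard correction for drag from both bulk liquids.

2. We will use the blanks to set the detection limit at each pH. Readings indistinguishable from the blank will be reported as below that limit.

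3. We will confirm from the amplitude sweeps that the strain used in the time sweeps lay within the linear range, and flag any run where it did not.

4. We will plot each full curve and extract both moduli at 48 hours. Where a curve levels off, we will also give its plateau and the time taken to reach it. Curves still rising will be described as layers that are continuing to form or age, with no equilibrium value assigned.

5. We will report the end of the linear range and the crossover of the two moduli as measures of how each layer yields at that age.

6. We will compare pH conditions using individual replicates, means and standard deviations, alongside tension changes relative to the blanks. Lower tension will count as support for adsorption once impurities are excluded.

The conclusions will apply to undisturbed interfaces over the measured period, since vigorous emulsification can produce different coverage.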